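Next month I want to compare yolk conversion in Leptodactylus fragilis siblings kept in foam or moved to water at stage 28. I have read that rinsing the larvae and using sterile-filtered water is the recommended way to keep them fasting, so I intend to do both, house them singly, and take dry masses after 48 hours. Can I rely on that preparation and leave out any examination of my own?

I can't, because rinsing and filtering are only the first things to try, and they make sense as a remedy if the material comes from outside. In apparently clean water, these larvae have brown-filled guts and no visible yolk by two days, while their smaller siblings on land are still yolk-packed. They probably swallow something, but the material could be their own waste, and rinsed larvae might still carry microbes in. Dry mass removes water uptake from the comparison without telling me whether they fasted.

So I will photograph both groups from below at the split and at, say, 12, 24 and 48 hours, scoring yolk and other contents separately. I will collect dry masses each time, so that everything doesn't rest on the last sample. If material appears, I will examine smears from both groups for algae, fibers or grit.

I will calculate conversion only from samples taken before anything other than yolk shows in the gut. For later samples with unexplained contents, I will report size and name both yolk use and incidental feeding as possible contributors.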